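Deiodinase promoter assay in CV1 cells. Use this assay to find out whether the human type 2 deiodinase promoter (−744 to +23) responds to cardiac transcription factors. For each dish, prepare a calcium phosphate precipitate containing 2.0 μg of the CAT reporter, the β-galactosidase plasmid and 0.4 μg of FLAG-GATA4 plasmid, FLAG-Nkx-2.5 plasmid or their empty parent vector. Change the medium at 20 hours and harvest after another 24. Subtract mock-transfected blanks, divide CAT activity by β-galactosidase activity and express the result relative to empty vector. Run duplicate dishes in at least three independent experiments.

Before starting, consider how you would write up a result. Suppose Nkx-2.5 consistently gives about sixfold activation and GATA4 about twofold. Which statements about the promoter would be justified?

Your signal begins with DNA in the precipitate, much of which never reaches a nucleus or leaves with the medium change. Because the plasmids precipitate together, those losses are largely shared, and β-galactosidase corrects for them.

The expression plasmids must then become folded nuclear proteins, and equal DNA need not give equal protein. A roughly three- to fivefold difference in abundance could account for the gap between the factors, which is quite possible for two unrelated proteins. That limits any claim about potency per molecule, but it cannot undo either factor's activation over empty vector, which is what you set out to test. An anti-FLAG blot of nuclear extracts would compare their levels directly.

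Next, reporter transcripts become CAT, a stable enzyme that stays inside the cells until harvest. Cells or lysate left behind take both enzymes with them, and the mock blank removes background activity. The ratio could still mislead if a factor changed expression of the β-galactosidase plasmid. However, it would have to cut that activity consistently to a sixth for Nkx-2.5, or to half for GATA4, to explain the whole effect. The first is unlikely, and either would be evident in the raw readings you already collect.

You would be justified in writing that the −744 to +23 human type 2 deiodinase promoter construct responds to both factors in CV1 cells, with about sixfold activation by Nkx-2.5 and a modest twofold activation by GATA4. You can also say that Nkx-2.5 gave the larger response at the plasmid dose tested. The experiment would not establish that it is intrinsically the stronger activator, that either factor binds the promoter directly, that they cooperate, or that they regulate the endogenous gene in the heart.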